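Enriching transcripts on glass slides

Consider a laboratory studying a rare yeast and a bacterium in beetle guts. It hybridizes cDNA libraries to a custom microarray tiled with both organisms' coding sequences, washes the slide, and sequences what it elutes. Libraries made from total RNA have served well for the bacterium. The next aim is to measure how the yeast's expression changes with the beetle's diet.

Washing may leave substantial multimapping yeast rRNA, even when bacterial reads are 90% coding. Anticipate that only 20-30% of yeast-mapped reads will be countable, and favor the lower figure when yeast is sparse. Prior poly(A) selection raises this to approximately 50%. Therefore, split the RNA, hybridizing a selected library for the yeast's polyadenylated transcripts and an unselected one for the bacterium. Calculate depth as desired counts / (target-mapped fraction × coding fraction). Because findings are inconsistent between laboratories, first measure these fractions and rRNA in the poorest sample, retaining multimappers.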